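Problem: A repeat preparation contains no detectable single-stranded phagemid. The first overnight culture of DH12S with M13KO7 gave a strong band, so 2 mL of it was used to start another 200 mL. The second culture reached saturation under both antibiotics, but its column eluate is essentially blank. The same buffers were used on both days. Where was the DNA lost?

Likely cause: The DNA was probably never made. This strain and helper produce in proportion to the cells first infected, and subculturing can end useful secretion. Kanamycin resistance does not show that cells are releasing particles.

Check: Precipitate the particles from 1 mL of retained supernatant. Incubate them for an hour at 42 °C in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K, then run a 0.7% agarose gel. An empty lane points to production, whereas a strong phagemid band points to purification.

Remedy: Begin each batch with helper-free cells. Bring the entire 200 mL to about OD600 0.6, because infecting at 0.1 or below returns several-fold less. Add 3–5 × 10¹¹ pfu, beyond which there is no benefit. After 30 minutes at rest and 90 with agitation, supply kanamycin at 75 µg/mL and shake until morning. For more material, infect more flasks.

Limits: Evidence across laboratories is mixed, and some strains tolerate subculturing. Verify the diagnosis by diluting a sample of the new infection and assaying both cultures.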